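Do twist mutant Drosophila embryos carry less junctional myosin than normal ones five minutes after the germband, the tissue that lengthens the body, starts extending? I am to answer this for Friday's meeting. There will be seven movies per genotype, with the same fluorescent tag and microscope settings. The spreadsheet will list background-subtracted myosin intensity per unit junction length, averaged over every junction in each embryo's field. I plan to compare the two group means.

I'll compare the means as planned, with embryos as replicates. Trouble arises when myosin polarity is projected onto the head-to-tail axis, because alignment differences then exaggerate the early germband's gap between twist and normal embryos. Labs disagree on that finding, so anyone inferring recruitment from such scores should check amplitude, its rate of change and absolute misalignment in their own movies. My measurement, however, averages all junctions and uses no axis. A junction contributes equally whichever way it points. On Friday I'll present the density difference with its confidence interval.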